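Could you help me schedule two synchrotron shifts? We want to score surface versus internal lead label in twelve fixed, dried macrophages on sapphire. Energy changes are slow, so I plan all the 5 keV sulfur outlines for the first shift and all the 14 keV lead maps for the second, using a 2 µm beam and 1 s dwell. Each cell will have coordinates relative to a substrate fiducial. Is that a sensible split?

Finding the cells again is the usual concern with split shifts, and your fiducial coordinates answer it. What matters more is that every specimen passes through one measurement before any receives the other. If that first measurement alters them, all the replicates inherit the same bias, and their agreement makes it look like biology.

Here the first measurement is a 5 keV scan, during which cells can shrink despite fixation and drying. Radiation dose is the probable cause, and not every lab sees the effect. If it happens to you, the second shift will map contracted cells against their earlier, larger outlines. Surface lead could score as internal in all twelve, and aligning on the substrate wouldn't undo it.

Keep the batching, but swap the shifts. Photograph every cell, then finish all the 14 keV maps, with full spectra saved, before any of the twelve sees a low-energy beam. Start the second shift on spare cells: focus, find the shortest dwell that outlines them clearly, and scan one twice to test for shrinkage on your beamline. Only then collect the real outlines.

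Reserve time at the end to photograph the cells again. Before scoring, compare each outline with a native signal, such as zinc, in that cell's first map. Where they disagree by more than about a beam width, score against the zinc edge or the original photograph.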